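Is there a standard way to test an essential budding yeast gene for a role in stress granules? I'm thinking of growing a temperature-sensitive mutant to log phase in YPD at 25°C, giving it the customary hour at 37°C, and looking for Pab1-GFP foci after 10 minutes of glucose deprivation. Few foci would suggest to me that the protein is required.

That customary hour inhibits these granules even without a mutation, so few foci cannot establish a requirement. Start by checking identically heated wild type against unheated cells.

If its induction stays low, shift for just 10 minutes in prewarmed medium and confirm inactivation independently, since some alleles may withstand so short an exposure. Or avoid heat with a tetracycline-repressible promoter and 10 μM doxycycline for 2.5 hours, confirming protein loss on a Western blot. Base your conclusion on a treatment that disables the protein and leaves wild type making granules.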